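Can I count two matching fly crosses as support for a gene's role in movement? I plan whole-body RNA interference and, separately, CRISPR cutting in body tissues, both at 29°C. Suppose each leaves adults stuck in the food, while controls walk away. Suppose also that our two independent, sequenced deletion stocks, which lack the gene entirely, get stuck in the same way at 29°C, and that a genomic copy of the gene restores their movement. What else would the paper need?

The usual approach is to treat two matching methods as confirmation, and its flaw is that both can produce a defect that inherited loss of the gene does not. In Drosophila, strong RNA interference and body-tissue CRISPR against pkm both leave adults stuck in food, while flies inheriting a disabled pkm gene are free of that defect. The danger arises when agreement is the whole basis for saying that a gene is required.

Your claim would rest on more than that. In the case you describe, verified null mutants have the same defect at the same temperature, and putting the gene back corrects it. That establishes the requirement, and the two crosses are then reasonable supporting evidence.

Score them as usual beside driver-only controls, inverting the vials before adults emerge so that immobile flies aren't lost in the food. Present the deletions and their rescue first, followed by the two crosses. You need no further validation for this claim, so write that the gene is required for normal adult movement under your conditions.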